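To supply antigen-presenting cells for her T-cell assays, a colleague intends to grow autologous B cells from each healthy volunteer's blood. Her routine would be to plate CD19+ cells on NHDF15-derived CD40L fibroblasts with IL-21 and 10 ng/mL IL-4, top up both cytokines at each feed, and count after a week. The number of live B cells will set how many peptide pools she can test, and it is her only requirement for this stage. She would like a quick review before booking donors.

Take IL-4 out of the recipe and expand the cells with IL-21 as the only added cytokine. Although IL-4 is familiar as a survival factor from mouse work, it reduces the survival and yield of human blood B cells grown on these feeders with IL-21. Her draft would leave her with fewer presenting cells and a larger share of dead ones. Cutting the dose tenfold would not solve this, as viability drops even at 1 ng/mL.

The revised procedure is as follows.

1. Choose a CD40L feeder stock that has not been made to secrete IL-4. The cytokine also does harm when the feeders supply it, and such lines can cost more than half the yield.
2. Prepare RPMI-1640 with glutamine, 10% FBS, 55 μM 2-mercaptoethanol, 10 mM HEPES, 1 mM sodium pyruvate and 1% penicillin/streptomycin.
3. The day before the blood arrives, seed about 4,000 feeders per well in 96-well plates. This is a poor place to economise, because with a low-CD40L clone, 4,000 feeders give roughly twice as many B cells as 1,000 do.
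4. On day 0, add 1,000 CD19+ cells per well and IL-21 at 10 ng/mL.
5. On days 3 and 5, exchange half the medium and replenish the IL-21.
6. On day 7 or 8, count live and dead cells, and allocate peptide pools from the live total.

She need not change clones to protect viability. A high-CD40L clone gives poorer first-week survival than a low one when IL-4 is present, but the two are similar without it.

The revision does forfeit IgE production. A project needing IgE by day 8 would add IL-4 at plating, starting at 0.1–1 ng/mL, on low-CD40L feeders. Her peptide screen has no use for IgE, so she should delete IL-4 from both the plating medium and the feeds, and book her donors.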